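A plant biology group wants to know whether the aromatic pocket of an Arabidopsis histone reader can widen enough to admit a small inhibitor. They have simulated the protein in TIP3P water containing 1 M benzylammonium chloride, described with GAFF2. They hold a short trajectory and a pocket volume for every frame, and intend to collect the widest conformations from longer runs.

Begin by measuring the radial distribution of probe ring centres, along with cluster sizes. The reason follows from how openings arise.

Open pockets are stabilised by visiting probes, whose supply is roughly c(free) = c(total) × (1 − f), where f is the clustered fraction. Charge might seem to keep f near zero. However, the Debye length is about 3 Å/√I, with ionic strength I in molar, so repulsion is heavily screened at 1 M and rings may stack. Lasting stacks and a tall peak at 3.5–6 Å mean that the supply has dropped.

Restoring it requires a penalty confined to stacking distances. Place a chargeless dummy at each ring centre, with

U(r) = ε[(Rmin/r)^12 − 2(Rmin/r)^6].

Taking Rmin = 12 Å and ε = 0.0001 kcal/mol gives about 53 kcal/mol at 4 Å but only 0.4 at 6 Å. Zero all terms between dummies and other atom types, or water and the pocket will be repelled too.

These values come from protonated isoindoline alone, so verify that benzylammonium loses its peak and plateaus near one before collecting conformations.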